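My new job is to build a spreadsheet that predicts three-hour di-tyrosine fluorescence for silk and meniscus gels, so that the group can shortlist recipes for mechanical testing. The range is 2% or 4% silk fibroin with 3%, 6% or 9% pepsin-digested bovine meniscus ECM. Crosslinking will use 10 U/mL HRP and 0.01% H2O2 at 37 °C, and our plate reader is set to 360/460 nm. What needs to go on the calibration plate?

Everything in the sheet will rest on the ECM curves, so I need their zero settled first. Given enzyme and peroxide together, this digest loses fluorescence for around ten minutes and then rises a little. If I subtract the starting value, I may enter negative contributions and penalize ECM-rich recipes. Leaving peroxide out of a blank won't help, because the loss grows with peroxide and that blank won't reproduce it. It might be oxidation, or something optical such as cloudiness, but I need the same control either way.

Here is my plan.

1. I'll plate all three ECM concentrations alone, both silk concentrations alone and all six blends, in triplicate. Every well gets both reagents.
2. I'll read at once and then every 5 minutes to 180 minutes.
3. For each ECM-only well, I'll find the bottom of the early dip and subtract that value from the later readings. First reading minus bottom goes in its own column, as the drop.
4. For silk and blends, I'll subtract the first reading.
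5. I'll add the matching silk and ECM curves to get a provisional prediction, then calculate measured blend minus prediction. I can't just assume that the parts add.
6. I'll set each difference beside the relevant drop. My ECM zero has raised the prediction by that amount, so a shortfall up to that size could simply be a dip hidden beneath the silk signal. ECM-rich blends can also finish slightly above the sum, which wouldn't show that silk has bonded to ECM.

The sheet needs a note that the ECM column excludes crosslinking during the dip and still includes any later loss, and that this way of zeroing hasn't been tested for accuracy against the usual one. I'll shortlist from the measured blend values, and use summed predictions only where those measurements support them.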